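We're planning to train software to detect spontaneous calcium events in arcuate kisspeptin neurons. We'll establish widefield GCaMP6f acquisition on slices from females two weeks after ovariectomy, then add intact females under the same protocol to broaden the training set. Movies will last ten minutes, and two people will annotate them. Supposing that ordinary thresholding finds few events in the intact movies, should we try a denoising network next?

I would look upstream first, because your second population inherits a recording range fitted to the first. Where baseline output depends on physiological state, settings comfortable for a bright sample can collect too little light from a dim one. Software can't reliably recover what was barely recorded. Your annotators would miss real events in intact slices, and the program would learn that those cells are silent.

Ovariectomized tissue happens to be the bright case. Its resting GCaMP6f fluorescence can be several times that of intact tissue, with neither an evident excess of indicator nor a higher baseline event rate. The explanation may lie in calcium homeostasis, but that is unproven.

Your next step should be an illumination pilot in both groups, including the strongest stimulus you will ever apply. Don't simply turn the light up for everything, as stimulated ovariectomized cells may then saturate. If necessary, match resting histograms using separate light levels at identical exposure and gain, keeping the 90th percentile under roughly 30% of range. Intact slices may take almost full power. Save the measured power with each movie, compare bleaching, and retry ordinary detection on ΔF/F0 with thresholds scaled to each cell's noise.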